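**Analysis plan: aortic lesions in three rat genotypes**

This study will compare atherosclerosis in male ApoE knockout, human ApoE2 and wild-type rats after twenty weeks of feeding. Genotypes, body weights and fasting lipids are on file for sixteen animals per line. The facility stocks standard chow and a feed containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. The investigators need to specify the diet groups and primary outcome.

Use chow, adding a milder enriched diet only after a survival pilot. The stocked Paigen feed can cause sudden death in all knockouts within two weeks, apparently from pulmonary edema, and is similarly lethal to ApoE2 rats. Months of wild-type tolerance offer no assurance.

**Pilot.** Because findings conflict across laboratories, tolerance will be checked locally. A few rats of each susceptible line will receive a 15% fat formulation for at least four weeks. Staff will assess respiration and activity twice daily, and lipids at baseline, around day five and weekly. Persistently steep increases will trigger diet withdrawal, and respiratory distress will require euthanasia. Casualties will undergo prompt examination of lungs, right ventricle, aorta and kidneys. Edema or emboli will exclude the formulation. Surveillance will continue after a successful pilot.

**Outcome.** Each rat's score will be the mean of 100 × stained plaque area / root area across ten frozen Oil Red O sections spaced about 180 µm apart. Every genotype will retain a chow arm, against which added disease will be judged.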